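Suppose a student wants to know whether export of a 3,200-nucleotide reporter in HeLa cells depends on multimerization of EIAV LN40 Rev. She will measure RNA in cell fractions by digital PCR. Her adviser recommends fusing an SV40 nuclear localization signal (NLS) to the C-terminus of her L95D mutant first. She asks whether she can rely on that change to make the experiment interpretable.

**1. Can she rely on the fusion?**

Yes. It partly restores nuclear localization and recovers expression from the short mat transcript, while self-association and expression from the long gag-pol transcript stay defective. Without the NLS, L95D is mislocalized in human lines and fails even on mat, so it could suggest a requirement for multimerization where none exists.

**2. Would a modest drop on her reporter demonstrate dependence?**

Not by itself. The rescue is incomplete, and she should expect less than wild-type activity even on short RNAs. The gap widens on longer ones, but there is no general threshold that predicts how her 3,200 nucleotides will behave.

**3. Which comparison should decide the matter?**

She should test both her reporter and mat with L95D-NLS, wild type bearing the same NLS, and no Rev, measuring total, nuclear and cytoplasmic RNA. If the reporter loses clearly more export than mat, she should conclude that it depends on multimerization. If the losses are similar, she should report no evidence of dependence.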